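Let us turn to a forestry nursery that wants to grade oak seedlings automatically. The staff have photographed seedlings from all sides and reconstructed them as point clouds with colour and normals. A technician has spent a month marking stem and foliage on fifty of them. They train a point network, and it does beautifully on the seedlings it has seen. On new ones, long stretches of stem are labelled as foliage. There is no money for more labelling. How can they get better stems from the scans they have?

Shake the training points, and try shaking them far harder than any instrument would. We call this coordinate jitter, and you should compare standard deviations of 0, 2, 4, 8 and 12 percent of plant height.

On a seedling 25 centimetres tall, 8 percent is two centimetres. The stem dissolves into fog. Your instinct will be to use half a millimetre instead, because that resembles measurement error. But half a millimetre leaves every seedling practically the same, and the network can go on memorising it. Large displacements probably force it to use other clues, such as colour and normals. That explanation is unproven, but the benefit can be around fifteen points of stem F1 where realistic noise buys almost nothing.

Here is the procedure. First set aside validation and test seedlings. Scale every cloud to a height of one, and calculate normals while it is still clean. Each time you load a training cloud, add a fresh, independent Gaussian draw to every x, y and z. Switch off any default clipping, or your large settings will quietly become small ones. Colours, normals and labels stay as they were, and evaluation clouds get no noise.

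Run several seeds per setting and average the validation stem F1, since a mean over classes can hide much of the improvement. If the curve is still rising at 12 percent, keep going. Choose a value on the plateau, treating two or three points as a tie. Check that held-out loss has stopped creeping upwards during training, and only then score your test seedlings.

The evidence here is narrow, so let the oaks decide. You may gain less if you stop early, use other augmentations or have more data. And if you have only coordinates, or recompute normals after shaking, heavy noise is untested and might do harm, so keep gentle settings in the running.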